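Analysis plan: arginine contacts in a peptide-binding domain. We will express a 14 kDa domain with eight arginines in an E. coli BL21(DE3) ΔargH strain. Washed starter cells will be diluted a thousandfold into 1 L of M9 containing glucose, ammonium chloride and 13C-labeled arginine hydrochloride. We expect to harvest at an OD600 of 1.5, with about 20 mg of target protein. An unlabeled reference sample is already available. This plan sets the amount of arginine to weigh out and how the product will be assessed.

The usual approach is to add up the arginine needed for new cells and target protein. Its flaw appears in strains that make their own arginine, where feedback inhibition does not ensure good labeling. Incorporation there stays low up to about 40 mg/L and exceeds 85% at 80–120 mg/L, although results vary between laboratories and need checking locally.

Our strain lacks argH, which encodes the last enzyme of arginine synthesis. It cannot dilute the label with arginine of its own, so we will use the ordinary budget.

1. Estimate the cellular demand. At roughly 0.4 g/L of dry cells per OD unit and 50 mg of arginine per gram, the culture needs about 30 mg.
2. Add the target's demand, which is 20 × 8 × 174/14,000, or about 2 mg.
3. Allow about half as much again for uncertainty and other metabolic uses, giving roughly 50 mg. Multiply by 1.2 and weigh out 60 mg of hydrochloride.
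4. Confirm that the strain fails to grow without arginine, and that a small culture at this dose reaches the intended density. A shortage would show up as stalled growth or poor yield.
5. Supply the label from inoculation, induce at an OD600 of about 0.6, harvest at 1.5 and purify.
6. Record 1H–13C HSQC spectra of the product and a concentrated unlabeled reference. Calculate s, the mean labeled-to-reference height ratio of the natural-abundance methyl peaks, to correct for concentration and scan count.
7. Calculate the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, excluding reference peaks close to the noise.
8. Average 0.011 × R/s across residues, where 0.011 is the natural abundance of 13C. Report this as the approximate labeled fraction, which should approach the enrichment of the supplied arginine.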